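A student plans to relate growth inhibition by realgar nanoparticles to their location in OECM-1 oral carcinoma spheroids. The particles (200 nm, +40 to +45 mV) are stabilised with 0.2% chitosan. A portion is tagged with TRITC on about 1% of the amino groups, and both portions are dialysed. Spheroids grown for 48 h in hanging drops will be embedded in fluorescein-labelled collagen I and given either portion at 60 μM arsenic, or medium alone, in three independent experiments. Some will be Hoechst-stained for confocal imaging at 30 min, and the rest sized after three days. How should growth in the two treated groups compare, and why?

The obvious expectation is that tagged and untagged particles will inhibit spheroid growth to about the same extent. Both groups receive 60 μM arsenic from the same preparation, and the activity comes from the realgar core, which releases arsenic species that cause oxidative stress, cell cycle arrest and apoptosis. The chitosan mainly keeps the particles dispersed and provides the positive charge that helps them bind to cells.

This could be undone if attaching TRITC altered the coat enough to change how much arsenic reaches the cells. The tag would have to remove much of the charge, make the particles aggregate, hinder dissolution or be toxic itself. The images would then describe particles that behave differently from the untagged ones.

At this level of labelling, none of those is likely. Modifying about 1% of the amino groups leaves 99% available, so a zeta potential of +40 to +45 mV should barely move and will remain well above the roughly +30 mV usually associated with a stable suspension. Sparse dye molecules, each roughly a nanometre across, will neither appreciably enlarge a 200 nm particle nor seal its surface. Movement through collagen, binding to cells and arsenic release should therefore be essentially unchanged. Dialysis removes free dye, and because both portions are dialysed and then dosed by arsenic content, losses during preparation will not favour either one.

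The straightforward expectation holds. After three days, spheroids in the two treated groups should be similar in size within experimental variation, with both expected to be smaller than those given medium alone. They receive the same dose of the same active material in a practically identical coat, so the student can reasonably use the tagged particles to show where the untagged ones are at 30 minutes.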